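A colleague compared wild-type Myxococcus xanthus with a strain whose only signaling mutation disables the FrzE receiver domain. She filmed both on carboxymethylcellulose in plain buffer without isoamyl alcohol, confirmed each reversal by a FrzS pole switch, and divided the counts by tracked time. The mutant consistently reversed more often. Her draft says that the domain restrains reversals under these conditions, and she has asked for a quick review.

Her conclusion stands. Reversal counts become misleading when loss of a brake is combined with strong stimulation, from either a high alcohol dose or a hyperactive receptor. Switching can then collapse, probably from excess signal, making an inhibitor look like an activator. Her cells had a normal receptor and no added stimulant, and their reversals increased, so that problem does not arise. She should report both frequencies with their variation among independent cultures and keep the sentence as written. This claim needs no rescue experiment with a weakened pathway.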